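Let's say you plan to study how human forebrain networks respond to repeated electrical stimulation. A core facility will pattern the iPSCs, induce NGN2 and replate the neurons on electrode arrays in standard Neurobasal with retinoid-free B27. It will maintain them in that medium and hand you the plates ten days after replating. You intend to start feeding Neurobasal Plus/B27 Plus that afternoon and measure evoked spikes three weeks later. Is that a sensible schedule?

An electrode reports spikes whether a neuron has a forebrain identity or a posterior one, so we have to think about the culture's history. Trouble arises when NGN2 neurons enter Plus right at replating, after only two days of doxycycline. They then take on posterior features despite their forebrain patterning, and they go on firing. Spending the first seven days in standard Neurobasal with retinoid-free B27 largely averts this.

So count the days in our example. The afternoon you collect the plates is your first day with these neurons, but it is their tenth since replating. They will have spent all that time without either the Plus base or its supplement. The clock runs from replating, and a handover doesn't restart it.

You have no reason, then, to add another week of waiting. Let the plates settle in your incubator, begin feeding with Plus that afternoon, and run the stimulation three weeks later as you intended.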